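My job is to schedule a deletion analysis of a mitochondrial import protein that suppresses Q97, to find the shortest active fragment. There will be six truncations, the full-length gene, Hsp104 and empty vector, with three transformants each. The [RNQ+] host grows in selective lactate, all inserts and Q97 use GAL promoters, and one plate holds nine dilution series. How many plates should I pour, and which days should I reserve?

Before multiplying anything, I notice that the fragments get no head start on the thing they must counter. When harm develops faster than protection, an immediate challenge can make working and broken versions look alike, and replication only repeats the error.

Here Q97 aggregates in about half of expressing cells by four hours. Going directly from lactate to galactose plates might leave even the full-length protein with a sprinkling of colonies. If I dismissed those as escapers, I would call active fragments dead and put the boundary in the wrong place.

What works for such suppressors is a night in liquid galactose, after which they give even spots and the vector remains inhibited. Gradual loss of Rnq1 seeds is probably responsible. So the calendar needs that night, and the plate count needs two routes.

Twenty-seven cultures fill three plates. Two precultures, each spotted on selective galactose and glucose, make twelve, plus four for a pilot with Hsp104 and vector the week before. With fresh transformants growing in lactate, I will shift part of each into selective 2% galactose on Monday evening, equalize and spot both sets on Tuesday, and start scoring on Friday. Fragment calls will come mainly from the preinduced plates. I will also reserve an hour to count the direct plates' isolated colonies against empty vector.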